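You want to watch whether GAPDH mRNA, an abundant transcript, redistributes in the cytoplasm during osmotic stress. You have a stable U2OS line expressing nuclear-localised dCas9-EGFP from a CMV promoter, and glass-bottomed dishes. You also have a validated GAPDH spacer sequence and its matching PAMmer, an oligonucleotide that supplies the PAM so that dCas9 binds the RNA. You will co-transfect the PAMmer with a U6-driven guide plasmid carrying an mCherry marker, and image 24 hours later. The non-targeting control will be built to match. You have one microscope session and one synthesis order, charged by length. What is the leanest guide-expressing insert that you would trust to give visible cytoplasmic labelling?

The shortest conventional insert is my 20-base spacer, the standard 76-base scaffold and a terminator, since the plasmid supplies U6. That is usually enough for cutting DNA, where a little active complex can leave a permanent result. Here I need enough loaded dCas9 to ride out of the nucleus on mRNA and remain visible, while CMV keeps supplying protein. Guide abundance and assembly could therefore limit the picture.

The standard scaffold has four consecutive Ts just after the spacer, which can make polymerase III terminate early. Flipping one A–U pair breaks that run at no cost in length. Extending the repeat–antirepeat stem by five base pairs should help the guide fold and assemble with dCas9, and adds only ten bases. Inside the nucleus, each dCas9 must capture a guide before it can bind GAPDH mRNA and leave with it. Protein that finds none mostly stays behind, glowing just as brightly. However well my guide folds, one molecule loads only one dCas9, so I should ask whether a single U6 promoter makes enough. I cannot turn down CMV in this line, but I can put more guide cassettes on the plasmid.

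My reasoning ends there, because I have no production rates to compare. The required number is an empirical matter: one cassette can fail to label even an abundant transcript in CMV-driven cells, improved scaffold included, whereas three to six tend to work, with more giving a stronger signal. This rests on few targets, and single cassettes can succeed in other setups. A side-by-side transfection of different copy numbers would show it, given another session.

I will order six tandem cassettes on one plasmid, each with U6, the same validated spacer, the improved scaffold and a terminator, with a copy-matched control. The extra length guards against an unlabelled cytoplasm. I will check that cloning preserves all six repeats.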